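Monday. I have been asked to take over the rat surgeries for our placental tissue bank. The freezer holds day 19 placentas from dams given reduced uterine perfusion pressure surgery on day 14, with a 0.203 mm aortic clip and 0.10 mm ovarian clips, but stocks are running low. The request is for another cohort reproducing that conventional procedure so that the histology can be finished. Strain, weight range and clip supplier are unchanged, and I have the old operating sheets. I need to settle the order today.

A rushed write-up would say that these clips lower aortic flow by 40%, and that would be wrong. They leave the vessel nearly closed at first, and even 0.23 mm costs something like 85% of distal flow. This matters for sizing when someone needs a stated, moderate drop in flow. Had I been asked for 35–40% at placement, I would try about 0.43 mm and adjust it against flow probe readings in pilot dams.

But my job is to reproduce the conventional operation, and there is no flow target in it. The tight gap is part of what produced the tissue already in the freezer. A wider one might not give the same hypertension, and the new placentas would no longer be comparable.

So I will order the same 0.203 mm and 0.10 mm clips, operate on day 14 according to the old sheets, and collect on day 19. No sizing pilot is needed. I will check hindlimb function during recovery and record blood pressure and fetal survival as usual. The methods will state the gaps and call the restriction severe.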